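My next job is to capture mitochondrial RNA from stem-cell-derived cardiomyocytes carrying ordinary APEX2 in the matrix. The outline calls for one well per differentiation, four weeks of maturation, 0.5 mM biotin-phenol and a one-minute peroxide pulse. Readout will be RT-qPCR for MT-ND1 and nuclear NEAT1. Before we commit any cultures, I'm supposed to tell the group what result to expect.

Where did these conditions come from? They were worked out for a different class of molecule from the one I'm collecting. A dose that is ample for one reaction partner can be meager for another, and the resulting weak signal is easily blamed on the sample.

This is the protein recipe, and I want RNA. I therefore expect MT-ND1 to be enriched over NEAT1, but probably with less recovered than we could get. We might blame poor enzyme expression and lose a month growing more cells.

What is known comes from HEK293T. There, 0.5 mM probe restricts RNA yield, and 5 mM biotin-aniline gives more with specificity apparently intact, even after just 10 seconds of peroxide. Cells also tolerate that probe well by itself. I can't get the same benefit by concentrating our biotin-phenol, since at 5 mM it brings in much more distant RNA.

I won't promise a fold gain, because my cells differ and the direct dose evidence is for the L242F variant. I'll propose splitting one differentiation between 0.5 and 5 mM biotin-aniline, with 30 minutes of loading at 37°C and identical 1 mM peroxide pulses. A spare well will get probe alone to check viability. If those cells stay healthy and MT-ND1 recovery climbs without its ratio to NEAT1 recovery falling, we'll use 5 mM for the rest.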